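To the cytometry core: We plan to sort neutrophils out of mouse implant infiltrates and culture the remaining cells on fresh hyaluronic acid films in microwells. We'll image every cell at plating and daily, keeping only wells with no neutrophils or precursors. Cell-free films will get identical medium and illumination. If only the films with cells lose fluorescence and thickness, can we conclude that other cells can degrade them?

Reply: Bleaching is the obvious worry, but your equally illuminated cell-free films cover it.

The design also resembles experiments in which a population is removed and activity carries on. These mislead when some members remain or are replaced. In antibody-treated mice, a few neutrophils keep entering hyaluronic acid implants and probably supply enough oxidant to destroy them, so continued degradation there says little about other cells.

That explanation requires at least some neutrophils to reach the material. You will inspect each cell throughout the assay, your films are fresh, and a well has no circulation to deliver replacements.

Go ahead with the sort as planned, and compare film loss with the cell-free wells. If the result is as you suppose, read it at face value: cells other than neutrophils can degrade these films in culture.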